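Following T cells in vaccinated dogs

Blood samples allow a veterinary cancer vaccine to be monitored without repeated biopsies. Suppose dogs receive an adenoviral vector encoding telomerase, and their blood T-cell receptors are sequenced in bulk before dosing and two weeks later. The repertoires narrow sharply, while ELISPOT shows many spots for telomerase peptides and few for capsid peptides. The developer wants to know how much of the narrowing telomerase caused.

Most people would compare each dog with its baseline and credit telomerase. Yet an empty vector can cut diversity about as much as a vaccine. ELISPOT detects one cytokine against supplied peptides, whereas diversity registers every expansion. Sequence dogs given matched empty vector, downsample to equal depth, and compute D = exp(−Σ p ln p) from clonotype frequencies p. Compare log10(D_after/D_before) between groups, crediting telomerase only with the excess. Clones above 1% and V/J segment usage may separate the groups better. Evidence is limited to lentiviral work in mice, so let your controls establish the size in dogs.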